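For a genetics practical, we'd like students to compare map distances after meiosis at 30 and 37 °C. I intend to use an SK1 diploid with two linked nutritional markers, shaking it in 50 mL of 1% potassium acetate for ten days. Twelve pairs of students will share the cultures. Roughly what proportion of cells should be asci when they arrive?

No single figure belongs to the strain when it is working so near its limit. Under those conditions, yield can depend heavily on the culture procedure, however dependable that procedure normally is.

With your flasks, expect plenty of asci at 30 °C and only around one in twenty at 37 °C. Students would struggle to find tetrads and go home believing that this temperature all but abolishes meiosis.

Yet SK1 reaches around 90% at 37 °C on acetate agar, for reasons still unexplained, so switch to plates for both temperatures. Grow three separate colonies overnight in 5 mL YPD each at 30 °C, resuspend each in 450 µL water, and spread 150 µL per plate ten days before class. Harvest a quarter of a lawn into 1 mL water. That 90% includes asci with only one or two spores, so count the tetrads before dividing up the suspension.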